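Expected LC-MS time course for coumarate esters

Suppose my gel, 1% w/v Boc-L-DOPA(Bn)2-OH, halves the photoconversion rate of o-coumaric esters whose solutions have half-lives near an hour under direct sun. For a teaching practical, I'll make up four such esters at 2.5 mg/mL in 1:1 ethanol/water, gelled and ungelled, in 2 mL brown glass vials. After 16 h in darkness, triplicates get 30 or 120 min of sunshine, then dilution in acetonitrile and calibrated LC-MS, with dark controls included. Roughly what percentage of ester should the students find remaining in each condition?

With first-order decay, a one-hour half-life leaves about 71% of the ester at 30 min and 25% at 120 min. Halving the rate in the gel would leave about 84% and 50%, with dark controls near 100%.

Those figures assume that the light reaches the ester, and your vials are brown. o-Coumaric esters absorb mainly at roughly 280 to 370 nm, which drives the E-to-Z isomerization that precedes ring closure to coumarin and release of the alcohol. Vial shape would have a modest effect shared by all samples, and clear glass would pass most solar UVA. Brown glass, however, is made to block this region and typically passes a few percent or less.

Even allowing 5% transmission, the solution half-life would stretch to roughly 20 h and the gel's to 40 h. That leaves about 98% and 99% at 30 min, and 93% and 97% at 120 min. Darker glass would give still less conversion. Differences this small would be hard to separate from student dilution error and LC-MS scatter.

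As written, then, expect roughly 95 to 100% remaining for all four esters in every condition, close to the dark controls and with no convincing gel effect. Prepare the samples in clear borosilicate vials instead, wrapped in foil overnight and throughout for the dark controls. The students should then see something near 71% and 25% in solution, and 84% and 50% in the gel.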